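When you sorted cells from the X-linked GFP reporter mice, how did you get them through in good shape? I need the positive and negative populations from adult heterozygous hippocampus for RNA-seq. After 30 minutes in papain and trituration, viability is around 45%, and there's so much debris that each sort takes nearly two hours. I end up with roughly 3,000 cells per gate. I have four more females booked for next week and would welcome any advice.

I haven't sorted cells myself, but my best bet is trituration damage plus myelin debris.

1. Dissect into ice-cold Hibernate A with B27. Keep papain near 20 U/mL for 30 minutes at 30 to 34°C, with DNase and without B27.
2. Triturate about ten times with each of two fire-polished pipettes, then filter at 70 µm.
3. Remove myelin with Miltenyi Debris Removal Solution or Percoll, which should shorten the sort considerably.
4. Gate DRAQ5-positive, DAPI-negative singlets, using a 100 µm nozzle at about 20 psi, and collect into lysis buffer. For low-input RNA-seq, 3,000 cells is enough.

Pilot on a spare mouse, checking viability after trituration and cleanup to locate the losses. If you need neurons, nuclei survive better, but sorting them requires GFP that stays with the nucleus.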